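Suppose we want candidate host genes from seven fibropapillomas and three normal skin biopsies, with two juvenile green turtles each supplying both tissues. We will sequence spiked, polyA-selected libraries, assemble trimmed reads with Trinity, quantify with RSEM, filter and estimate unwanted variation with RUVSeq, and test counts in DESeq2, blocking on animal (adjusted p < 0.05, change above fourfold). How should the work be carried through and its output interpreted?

Because both turtles supply both tissues, blocking on animal separates the tumour contrast from differences between individuals. The biopsies are still drawn from only two hosts, so the p-values describe lesions in these animals.

One concern is that the list could reflect DESeq2's modelling assumptions. Packages estimate dispersion and handle outliers differently, but they mainly disagree over sparse counts and marginal effects. To create this list, the model would have to manufacture fourfold differences in adequately expressed genes, whereas tumour and skin should differ strongly in reality. Another package would probably alter the margins and retain the leading candidates.

RUVSeq could remove real signal if its factors track tissue type, for example because the spike-in share depends on mRNA content. That would require strong alignment with the tumour contrast, which is readily seen by plotting the factor against tissue. With ten libraries, one factor is a sensible starting point. Tissue composition matters more for interpretation: a fibroblast-rich tumour can show severalfold changes in matrix or keratin transcripts without altered regulation within cells. These remain real tissue differences and legitimate candidates.

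The work can proceed as planned. Assemble all trimmed reads into one reference, include spike-in sequences for RSEM quantification, summarise to Trinity genes, and retain those with roughly ten counts in at least three samples. Annotate them and set aside viral and other non-host contigs. Give DESeq2 unnormalised counts with animal, the RUV factor and tissue in the design, then select adjusted p below 0.05 and absolute log2 fold change above 2. Prioritise genes moving the same way in both turtles. The output should be a credible list of tumour-associated host candidates, with qPCR in further animals establishing generality and tissue staining identifying the cells responsible. It will not by itself identify which genes drive the tumours.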